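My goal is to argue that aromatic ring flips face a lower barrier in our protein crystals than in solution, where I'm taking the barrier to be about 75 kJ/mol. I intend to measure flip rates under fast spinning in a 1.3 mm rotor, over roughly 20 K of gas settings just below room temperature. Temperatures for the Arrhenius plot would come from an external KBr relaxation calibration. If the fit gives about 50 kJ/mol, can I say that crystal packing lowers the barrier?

The two thermometers in KBr, ⁷⁹Br T1 and chemical shift, can disagree about both how warm a rotor is and how much it has warmed. With external KBr in a 1.3 mm probe at 700 MHz and settings of 263–283 K, they can sit about 10 K apart. T1 can give a span about half again as large, even while matching the change in settings.

That could account for my whole effect. For rates at a cold and a warm point, Ea = R × ln(k_warm/k_cold) × T_cold × T_warm / (T_warm − T_cold). A 10 K offset near room temperature changes Ea by only several percent, but the smaller span would turn 50 kJ/mol into roughly 75. Results differ between labs, so I can't just apply that factor. I have to check our probe.

First, I'll anchor the bromine shift at a known temperature that owes nothing to T1. At three equilibrated set points I'll measure T1 and shift one straight after the other, both at slow spinning and at my working rate. Then I'll repeat the opening point to look for drift.

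Next I'll ask separately whether the absolute temperatures agree and whether the spans do. If both are within the precision my argument needs, I'll keep the relaxation calibration.

Otherwise, I'll go back over the referencing and recovery fits, then run neat methanol with the probe, set points, spinning and gas flow unchanged. I'll use T = 409.0 − 36.54Δ − 21.85Δ², with T in kelvin and Δ the hydroxyl–methyl separation in ppm. The span it supports will be my first working choice, although a matching span won't confirm its absolute temperatures. The disagreement goes in the paper.

If no two methods agree, I'll fit the barrier on each scale and give the range. I'll claim a lower barrier only if that whole range lies clearly below the solution value.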